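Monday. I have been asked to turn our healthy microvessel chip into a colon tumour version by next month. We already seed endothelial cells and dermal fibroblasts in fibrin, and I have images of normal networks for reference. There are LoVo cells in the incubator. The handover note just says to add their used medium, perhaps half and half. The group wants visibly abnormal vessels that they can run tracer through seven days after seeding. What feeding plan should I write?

Use one-third conditioned medium, and let flow through the chip settle the final dose. Half and half tempts me because more should mean stronger tumour markers, but the vessels would keep budding and widening, and I could not count on perfusing them.

I'll leave 20 mL on roughly a million LoVo cells for five days and spin out the debris. Chips get everything for 24 hours, then lose added VEGF and FGF, controls too. Conditioning begins at hour 48, with the remaining supplements topped up to normal.

Is withdrawal essential? I don't know. It is the schedule this dose succeeded on, yet other labs perfuse ordinary networks without it. My pilot therefore needs four arms: factors kept or removed, each with or without conditioning.

The ceiling is only a qualitative finding for one line, so I'll add a one-quarter dose and a matched cell-free blend. At hour 168, I want 70 kDa dextran crossing twisted, bulbous vessels about half again as wide as controls. A lifting gel or blocked tracer means I go lower.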